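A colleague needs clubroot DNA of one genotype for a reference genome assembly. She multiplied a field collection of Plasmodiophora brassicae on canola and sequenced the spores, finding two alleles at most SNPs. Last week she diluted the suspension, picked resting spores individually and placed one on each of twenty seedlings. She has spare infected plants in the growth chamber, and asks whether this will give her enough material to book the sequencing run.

It may not, because lone spores typically fail more than five times in six. She should also raise isolates from whole infected host cells, which establish in most pots. Although a cell holds thousands of spores, the resulting isolate is usually nearly pure, probably because one genotype dominates the cell.

She needs fresh, undecayed galls grown for about five weeks at 20°C. Chopped tissue is shaken gently for 90 minutes, in darkness at room temperature, in protoplast buffer with 1% cellulase and 0.5% pectolyase. She should pick sharply outlined, spore-filled cells without leaks or internal boundaries, and rinse away all free spores in successive water drops. Each cell is gently vortexed with small beads in 100 µL of water for about 12 minutes, applied to three six-day-old susceptible seedlings and grown for five weeks.

The evidence comes from one laboratory, so verification must precede assembly. She should sequence parent and isolates to at least 40×, with identical filters (depth at least 10, minor-allele frequency at least 5%), and choose an isolate with about 1% or less of called SNPs mixed.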